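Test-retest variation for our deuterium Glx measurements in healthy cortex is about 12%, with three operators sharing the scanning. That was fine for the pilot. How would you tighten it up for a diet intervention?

I'd standardize participant preparation and timing first, since Glx labeling depends on glucose delivery and is often still rising during the scan. Also compare the pilot's same-operator and different-operator pairs. If the latter are clearly worse, prioritize setup.

- Use a 10 to 12 hour fast, the same morning slot, and no hard exercise or alcohol for 24 hours.
- Keep dosing consistent, typically 0.75 g/kg orally with a fixed cap, and average a fixed window near the plateau, around 90 to 120 minutes.
- Sample plasma glucose and deuterium enrichment every 15 to 20 minutes. Diet can change glucose handling, which could masquerade as a brain effect.
- Keep each participant with one operator, using a shared checklist for positioning, flip angle calibration and acceptable linewidth.
- Check once whether deuterium noise is lower with the magnet room lights off at the breaker, since the wall switch can leave their drivers powered. If so, clear it with facilities and add it to the checklist.
- Run one blinded, automated analysis on a large registered cortical region, normalized to a well averaged baseline water scan.

Leftover labeled water takes weeks to clear, so space visits about six weeks apart or measure body water enrichment each time.

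Then rescan six to eight people, aiming for 8%. If your 12% is a within-subject CV, that improvement would cut the sample needed for a 10% paired change from about 25 to 13, at 80% power. A parallel controlled trial needs roughly twice that per arm.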